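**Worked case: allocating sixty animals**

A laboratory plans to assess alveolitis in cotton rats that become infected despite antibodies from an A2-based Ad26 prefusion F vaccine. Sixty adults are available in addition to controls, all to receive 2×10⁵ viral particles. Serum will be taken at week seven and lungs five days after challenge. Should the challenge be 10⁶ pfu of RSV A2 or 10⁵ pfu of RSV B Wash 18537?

The useful sample here is an overlap between two outcomes, responding and remaining susceptible. Each can be common while the overlap is tiny. If response reliably brings protection, the failures all come from nonresponders, and an impressive failure rate says nothing about the combination of interest.

With A2, this low vaccine dose would leave some infected lungs, but almost all would belong to seronegative rats. Calling them breakthrough cases would credit the study with a safety test that it had never performed. The tenfold larger inoculum does not overcome protection in seropositive animals, and it tends to lift background alveolitis.

The laboratory should choose B Wash 18537 at the standard 10⁵ pfu. Heterologous challenge produces breakthrough when paired with doses near the seroconversion threshold, 2×10⁵ to 6×10⁵ particles, so the planned dose is well placed. A pilot should confirm that about three quarters seroconvert with this lot. If 40% are both seropositive and infected, sixty rats will supply about twenty-four, whose scores should be analyzed apart from the rest.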